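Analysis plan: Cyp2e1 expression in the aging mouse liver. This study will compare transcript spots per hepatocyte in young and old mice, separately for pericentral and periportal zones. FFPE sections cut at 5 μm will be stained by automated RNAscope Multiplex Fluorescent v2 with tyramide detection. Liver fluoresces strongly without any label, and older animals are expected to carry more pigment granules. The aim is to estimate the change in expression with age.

A quick analysis could report pigment as an age-related rise in RNA, because fluorescent granules can be scored as spots. Bleaching during pretreatment invites a second error, since alkaline peroxide applied before hybridization lowers staining quality, a finding that remains anecdotal. We will therefore start with bleaching between amplification and detection. That order delivers countable spots in human kidney tumors, but whether it carries over to mouse liver has yet to be shown.

Processing. After hybridization and AMP1–3, slides will be rinsed briefly in PBS and placed horizontally in a clear dish of PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. The dish will stand on a white lightbox for 30 minutes. Thorough rinses with sterile deionized water and wash buffer will follow. HRP reagents and fluorophores will be applied afterward, as the solution can destroy dyes.

Qualification. Adjacent sections from both age groups will receive mouse Polr2a or the negative control dapB, each with and without bleaching. Acquisition and spot detection settings will be fixed. For every condition we will record background intensity and calculate Polr2a minus dapB spots per cell, which keeps the removal of false spots from looking like signal loss.

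Acceptance. The treatment must reduce background, maintain corrected Polr2a counts and leave dapB clean at both ages. If counts decline, we will first reduce the exposure time, still after AMP3. Because the consequences for signal and background are undetermined, qualification will then be repeated.

Comparison. Cyp2e1 spots per hepatocyte will be averaged by zone within each mouse, with merged clusters handled by one prespecified rule. The mouse will be the unit of analysis, and age differences will be reported with confidence intervals.

Decision. If unbleached spots prove clear at both ages, bleaching will be omitted. Otherwise, the main study will proceed once a post-AMP3 duration qualifies, and every animal's sections will receive that same duration.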